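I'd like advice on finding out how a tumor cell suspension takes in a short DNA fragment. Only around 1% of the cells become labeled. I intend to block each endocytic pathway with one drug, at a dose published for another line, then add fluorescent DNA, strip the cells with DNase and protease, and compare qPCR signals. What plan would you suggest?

Titrate several drugs per pathway in your own line. Depending on cell type, certain inhibitors increase the stripped signal 5- to 30-fold, enough to conceal any block in so few cells.

Before reading pathways, expose treated and vehicle cells to probe together with an impermeant dye, and run flow cytometry. Should dye-positive cells hold substantial probe, try reduced doses, alternative drugs or sorting intact cells first. If they hold little, continue, but follow any increase in labeling or qPCR by stripping and imaging dye-negative cells. Count a pathway as untested while a large increase remains unexplained.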